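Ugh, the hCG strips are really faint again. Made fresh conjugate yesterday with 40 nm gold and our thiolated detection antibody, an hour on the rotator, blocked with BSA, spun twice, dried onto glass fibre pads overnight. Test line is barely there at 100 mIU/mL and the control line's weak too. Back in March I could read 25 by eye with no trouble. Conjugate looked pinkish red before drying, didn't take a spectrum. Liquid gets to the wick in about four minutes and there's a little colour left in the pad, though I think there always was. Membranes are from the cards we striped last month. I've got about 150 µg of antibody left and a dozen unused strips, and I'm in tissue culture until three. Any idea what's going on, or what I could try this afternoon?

The new conjugate is my main suspect, since both lines are weak. Most likely it carries too little active antibody (oxidised thiols, over-thiolation or wrong pH), or you lost gold in the spins. Drying damage comes next, then the membranes. The flow sounds normal.

Hold off using the antibody, and try these at three:

- Take a spectrum of leftover conjugate or a pad eluate. Expect a peak around 530 nm. Low absorbance means you need to load more, while a broad, red-shifted peak means aggregation, so check coupling pH and spin more gently.
- Run a normal strip at 100 mIU/mL beside one with its pad replaced by the same dose of wet conjugate, if any remains. If wet wins, dry future pads with about 5% sucrose and 0.1% Tween 20.
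- Run a March pad, or any good conjugate your control line recognises, on the current membrane. A strong control line points to yesterday's conjugate. A weak one suggests restriping and storing with fresh desiccant.

If the conjugate is at fault, remake just 1 mL at OD 1 with about 10 µg of antibody, freshly thiolated and desalted. If you have unmodified antibody, passive adsorption at pH 8.5 to 9 is a good fallback. Before adding BSA, check that an aliquot stays red in 1% NaCl, then test wet at 0, 25 and 100 mIU/mL before drying.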